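When can one marker be trusted? Worms lacking two particular RNA regulators show no staining for a standard meiotic protein, although their germ cells do enter meiosis. Nobody knows why. Nuclear shape and other stains, read together, correct the false impression of a block.

Likewise, chemotherapy-treated cells briefly given a lysosome inhibitor can lose the usual senescence stain while remaining enlarged and rich in arrest markers. The probable reason is lasting damage to the lysosomal enzyme that develops the colour.

These cases share a pattern, in which an intervention separates a marker from the state it represents.

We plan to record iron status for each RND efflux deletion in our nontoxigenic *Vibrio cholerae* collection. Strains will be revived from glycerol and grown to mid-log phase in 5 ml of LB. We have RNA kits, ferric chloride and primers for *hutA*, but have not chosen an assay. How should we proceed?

Any expression assay relies on the mutant to produce its own evidence, so the mutation may change the marker alone. Here *hutA* would be the stain, and efflux loss the intervention. Unlike those stains, it errs upward: in efflux-deficient cells in LB, the stress regulator CpxR induces it while other Fur targets hold steady. Strains could be wrongly catalogued as starved. Because this second input is known, we can remove it.

1. Measure *irgA*, *tonB1* and *vibF* with *hutA*, each relative to the parent.
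2. Retest increases with *cpxR* deleted from mutant and parent.
3. Do not decide by adding iron or removing siderophore synthesis, since either turns off Cpx.
4. Record iron limitation only when several targets remain elevated without CpxR.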